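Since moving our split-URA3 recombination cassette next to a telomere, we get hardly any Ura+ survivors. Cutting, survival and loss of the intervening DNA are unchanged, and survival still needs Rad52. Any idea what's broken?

Probably nothing is wrong with the repair, and the restored URA3 is being silenced by the telomere. Normal cutting, deletion and Rad52-dependent survival all say that recombination still works. URA3 is very sensitive to Sir-dependent telomere position effect, particularly within a few kilobases of the end.

The quickest test is to take a dozen Ura− survivors from nonselective plates, grow them overnight with and without 5 mM nicotinamide to inhibit Sir2, and spot dilutions onto uracil dropout with and without the drug. Include the uncut parent and a Ura+ recombinant from the old location. Growth that depends on nicotinamide shows that the gene is intact but silent. Deleting SIR3 in a couple of those survivors would confirm it. Growth on 5-FOA won't settle the question, since both silent and mutant URA3 give resistance.

If they stay Ura−, amplify and sequence the whole repaired gene, including its promoter, along with the repeats in the parent. The next likeliest cause is a mutation or truncation introduced when you moved the cassette, which would let repair proceed normally but yield a dead gene. In that case, use another verified integrant or rebuild it.

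For the actual experiments, I'd let cells repair without selection, count survivors, and then replica onto uracil dropout containing nicotinamide, reading after three or four days. That lifts silencing only after repair, so you keep the telomeric chromatin you presumably want to study. Treat the original strain identically and check a subset by colony PCR. Junction qPCR or a Southern is better if you need kinetics, and moving the cassette 15 to 20 kb inward usually helps if its exact position doesn't matter.

I'd avoid running the assay itself in a sir mutant. It also derepresses HML and HMR, which suppresses end joining in haploids and, if you use HO, exposes those loci to cutting.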